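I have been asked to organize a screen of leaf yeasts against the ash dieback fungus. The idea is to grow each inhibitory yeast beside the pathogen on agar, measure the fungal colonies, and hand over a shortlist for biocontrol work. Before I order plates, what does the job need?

Above all, I need to know whether the fungus grows again afterward. Yeasts that prevent regrowth cut colony size by about a third, much like those that don't, so sorting by size would lose most of them. If, as seems likely, some lyse mycelium after it has spread while others just slow it, that overlap makes sense.

Loss of regrowth can be strain-specific, so I'll use two strains, with three plates per pairing. I also need pathogen-only plates and a non-antagonistic neighbor, which sets a baseline of roughly 15–30% inhibition.

Before controls hit the rim, I'll calculate 100 × (C − T)/C from diameters alone (C) and paired (T). Then I'll move equal plugs of pathogen from every plate onto fresh agar and, two weeks later, score regrowth as a percentage of the untreated control, noting yeast outgrowth.

If transferred yeast or inhibitor can hold a plug back, a zero could hide living fungus. I'll confirm zeros with washed, yeast-free mycelium.

My shortlist will include both confirmed killers and good reversible inhibitors, with both scores for each strain.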